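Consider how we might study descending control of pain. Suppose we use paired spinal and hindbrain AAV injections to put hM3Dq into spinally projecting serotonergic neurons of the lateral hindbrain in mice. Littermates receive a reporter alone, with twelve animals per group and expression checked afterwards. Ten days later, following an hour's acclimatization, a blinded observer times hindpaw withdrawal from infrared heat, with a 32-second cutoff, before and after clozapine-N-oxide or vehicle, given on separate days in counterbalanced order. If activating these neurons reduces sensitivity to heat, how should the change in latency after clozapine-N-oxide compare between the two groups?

The hM3Dq receptor couples to Gq, so clozapine-N-oxide excites the neurons carrying it, while reporter-only neurons remain unaffected. Because we read sensitivity from a movement, we might wonder whether sedation or weakness could lengthen latency. Any drowsiness from the drug itself is shared by both groups. Activation would have to impair movement specifically, but descending serotonin generally facilitates motor neurons, and a slightly slower paw lift would add little to a latency lasting several seconds.

We therefore expect a larger increase in latency after clozapine-N-oxide in the hM3Dq mice, with readings limited by the 32-second cutoff. Reporter littermates should show little change, as should both groups after vehicle.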